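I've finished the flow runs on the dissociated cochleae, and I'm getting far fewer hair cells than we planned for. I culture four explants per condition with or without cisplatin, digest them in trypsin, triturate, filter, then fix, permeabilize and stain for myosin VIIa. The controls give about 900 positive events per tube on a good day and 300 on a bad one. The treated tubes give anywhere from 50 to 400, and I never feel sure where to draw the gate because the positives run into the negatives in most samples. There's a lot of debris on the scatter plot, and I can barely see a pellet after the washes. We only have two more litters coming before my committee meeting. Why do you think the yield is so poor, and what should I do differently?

Most likely, digestion and trituration are breaking fragile hair cells, and the washes lose more. Cisplatin, especially at high doses, can also dim myosin VIIa in intact hair cells, so treated cells may slip below your gate and look lost. With two litters left, I'd switch to whole mounts, where each explant gives a result.

- Fix in 4% paraformaldehyde for 20 to 30 minutes, then stain for myosin VIIa with phalloidin and DAPI.
- Count blind per 100 µm in the apex, middle and base. Score any bundle or cuticular plate above an intact nucleus as present, however weak its myosin VIIa.
- Split each pup's ears between control and cisplatin, and keep the second litter for replication.

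If flow is essential, pilot a gentler Accutase digestion with DNase, BSA-coated tubes and fewer spins. Add counting beads, gate on DAPI-positive singlets and include a no-primary control. Counting cells before and after washing will locate the loss. Treat your existing runs as preliminary.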